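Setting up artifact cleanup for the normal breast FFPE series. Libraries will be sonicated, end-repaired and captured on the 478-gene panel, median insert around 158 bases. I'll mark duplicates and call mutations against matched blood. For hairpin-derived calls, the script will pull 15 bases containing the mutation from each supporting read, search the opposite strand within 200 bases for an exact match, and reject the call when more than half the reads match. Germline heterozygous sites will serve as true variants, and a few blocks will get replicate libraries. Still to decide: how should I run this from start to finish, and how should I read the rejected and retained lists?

Your filter fits the mechanism: a single-stranded end folds back, and end repair copies nearby sequence, creating an apparent mutation templated by the opposite strand. Could it discard real variants by chance? Roughly 400 positions against a billion possible 15-mers gives under one match per million in random sequence. Inverted repeats and low-complexity sequence raise that, but should cost you few variants.

The larger concern is what survives. Formalin-related cytosine deamination and oxidation during sonication need no hairpin, and true mutations in normal breast will be sparse and at similarly low allele fractions. These artifacts could make up much of the retained list.

I would trim adapters, align with soft-clipped bases preserved, mark duplicates and call against blood. Take the 15-mers from the actual reads, trying windows on either side of the mutation, and count overlapping mates once. Apply your majority rule and record the matching fraction. Run the germline heterozygous sites through the same script, expecting almost none to be rejected, and downsample their supporting reads to mimic weak calls. Then screen survivors for orientation bias, read-end clustering and recurrence across unrelated blocks, sparing known hotspots from automatic removal.

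Read the rejected list as very probably artifacts, even when they recur in replicate libraries, because the same sequence can fold again. Read the retained list as candidates without this hairpin signature. Germline retention shows that you preserve real variants, while replicate agreement among retained calls with adequate depth indicates how clean the list is. Confirm important calls independently, especially low-fraction C>T changes.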